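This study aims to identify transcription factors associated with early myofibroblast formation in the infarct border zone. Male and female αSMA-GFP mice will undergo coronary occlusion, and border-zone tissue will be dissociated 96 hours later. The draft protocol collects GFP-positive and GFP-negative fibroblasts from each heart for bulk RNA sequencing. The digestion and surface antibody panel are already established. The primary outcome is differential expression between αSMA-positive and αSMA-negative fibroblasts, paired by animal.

We will define both groups by αSMA antibody staining unless a 96-hour pilot shows that GFP is an adequate substitute. At this stage, GFP-positive cells should mostly be genuine, yet the reporter is expected to detect only about a fifth of cells containing the protein. The remainder would enter the reference group and dilute the primary contrast, regardless of gate stringency. This expectation has a narrow evidence base, and reporter delay is its presumed cause.

The pilot will measure GFP and intracellular αSMA together in fibroblasts, after exclusion of immune, endothelial and mural cells. Identically processed infarcted nontransgenic tissue, uninjured fibroblasts and fluorescence-minus-one samples will determine thresholds.

For each heart, we will estimate the αSMA-positive proportion of fibroblasts (p), the GFP-positive proportion of αSMA-positive cells (s), and the αSMA-positive proportion of GFP-positive cells (v). Reference-group contamination will be computed as c = p(1 − s) / (1 − ps/v). Live GFP sorting will require s and v above 0.90 and c below 0.10, which are provisional targets.

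Otherwise, suspensions will receive fixable viability dye and surface antibodies, followed by RNA-preserving fixation, permeabilization and αSMA staining with RNase inhibitors. We will collect antibody-positive fibroblasts and fibroblasts negative for both antibody and GFP. Because this workflow is unproven for these samples, RNA quality will be tested in advance, and extraction and library preparation will be compatible with fixation.

If the RNA is inadequate, we will repeat the pilot at day 10, when agreement is expected to exceed 90% in both directions, and revise the aim to reflect later biology. Any live 96-hour sort that misses the targets will be reported as reporter-positive cells versus a mixed population.

Fractions will be released for sequencing only after αSMA protein and Acta2 RNA measurements confirm their identity, with particular attention to the reference group. Post-sort GFP purity will count only as a check on the instrument.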